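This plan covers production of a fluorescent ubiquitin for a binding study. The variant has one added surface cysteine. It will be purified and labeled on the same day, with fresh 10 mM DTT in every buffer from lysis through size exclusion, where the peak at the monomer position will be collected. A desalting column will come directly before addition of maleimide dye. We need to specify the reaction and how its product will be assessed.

We will follow the standard procedure. Hidden disulfide dimers are a concern when cysteine variants have been stored without reductant, since TCEP may leave them intact and extended labeling then modifies lysines. This protein stays in fresh DTT and is collected as monomer, so no reductant screen or additional reduction is needed. After thorough desalting, we will immediately add fivefold dye for two hours at room temperature and pH 7.4. We will then remove free dye, check for about one dye per protein, and confirm the site by routine peptide mapping.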